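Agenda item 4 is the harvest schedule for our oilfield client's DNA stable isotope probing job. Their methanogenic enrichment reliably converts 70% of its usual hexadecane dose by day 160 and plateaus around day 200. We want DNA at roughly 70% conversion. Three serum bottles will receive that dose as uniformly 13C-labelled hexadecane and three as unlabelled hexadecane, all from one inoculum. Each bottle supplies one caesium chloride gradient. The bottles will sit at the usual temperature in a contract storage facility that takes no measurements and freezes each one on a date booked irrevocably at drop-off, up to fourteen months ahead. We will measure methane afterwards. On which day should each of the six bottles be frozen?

The usual practice of freezing labelled and unlabelled bottles together comes from short incubations with readily used substrates. It works because both sets progress at about the same speed, and because someone can check them before harvesting. Here nobody can check, and our 160-day figure was established with ordinary hexadecane. It applies directly to the controls, but only by assumption to the labelled bottles.

How safe is that assumption? Carbon-13 typically slows an individual reaction by a few percent at most, which alone would cost us only days. However, this community depends on partners sharing a very small energy yield, and modest disadvantages might lengthen its lag. The labelled hexadecane is also a separately manufactured material, and trace impurities could inhibit a culture that thrives on the usual supply. Neither problem is demonstrated, but either would affect all three labelled bottles together. Replication on one date would give no protection, and measuring methane afterwards would only tell us that we had missed.

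Now consider the cost of being wrong in each direction. A bottle frozen much too early may hold too little heavy DNA to detect. One frozen late should still hold labelled DNA, although more label will have passed to organisms feeding on products and dead cells. Moving every bottle later therefore risks blurring the result. Spreading the labelled dates sacrifices triplication at the target, but improves our chance of getting one near it, and each bottle supports its own gradient.

The controls need no such spread. They show where DNA bands without label at a comparable stage of degradation, so matching conversion matters more than matching age.

Freeze all three unlabelled bottles on day 160, and one labelled bottle each on days 160, 210 and 280. Use the methane results to choose the labelled bottle nearest 70% conversion for the main comparison. I am confident about the control date. A substantial delay with labelled hexadecane is an unproven risk, and the later dates are my judgement of sensible cover for an irreversible booking.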